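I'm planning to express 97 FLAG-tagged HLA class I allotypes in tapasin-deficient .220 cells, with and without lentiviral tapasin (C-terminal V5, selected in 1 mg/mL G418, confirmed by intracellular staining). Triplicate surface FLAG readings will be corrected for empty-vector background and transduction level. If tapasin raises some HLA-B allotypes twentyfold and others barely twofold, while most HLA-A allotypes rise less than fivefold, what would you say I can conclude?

The feature I'd examine first is the V5 tag. Tapasin ends in a dilysine ER retrieval signal that must sit at the extreme C terminus, so appending V5 probably weakens retrieval, and intracellular staining doesn't establish function. However, the luminal domain that edits peptides and the transmembrane segment that binds TAP remain intact. TAP association helps hold tapasin in the ER, and lentiviral expression continually replenishes it. Even soluble tapasin can restore considerable class I surface expression, and your twentyfold responses show substantial activity.

Could partial activity or a limited supply create the pattern? As a rough illustration, if rescue delivered only half the normal increment, your twentyfold and twofold responses would really be about 39-fold and threefold. The magnitudes would change, but the distinction would remain. Erasing it would require roughly a twentyfold selective failure to assist the weak responders, which is unlikely from a cytoplasmic tag far from the HLA contact surfaces. Likewise, if a fifth of the G418 survivors lacked tapasin, the mean ratios would only fall to about 16 and 1.8.

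The other concern is the measurement range. If a dependent allotype gives 10 units above a background of 100, a five-unit subtraction error moves a ratio of 20 to between about 13 and 40. That blurs rankings among strong responders without making them weak ones. At the upper end, limiting peptide or β2-microglobulin could compress ratios, but an allotype that is already bright without tapasin is still demonstrating independence.

You can conclude that allotypes differ substantially in their dependence on tapasin for surface expression, with HLA-B spanning strong to weak dependence and most tested HLA-A allotypes being relatively independent. Report the folds as specific to this reconstituted system. They include tapasin's stabilisation of TAP as well as its direct role in loading, and they don't by themselves measure peptide repertoire or quality.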